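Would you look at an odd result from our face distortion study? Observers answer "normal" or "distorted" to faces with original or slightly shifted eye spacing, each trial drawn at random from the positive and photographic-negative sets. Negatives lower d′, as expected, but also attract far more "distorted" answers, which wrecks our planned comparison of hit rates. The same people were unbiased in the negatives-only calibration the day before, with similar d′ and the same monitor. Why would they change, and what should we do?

The likeliest cause is the mixing. With negatives alone, observers could judge against what is normal for a negative. Interleaved, they may partly answer the wrong question, pairing positive with "normal" and negative with "distorted". They may also use one standard for both sets, and negatives, which all look strange, exceed it more often.

Rerun a few observers both blocked and mixed in one session, with identical instructions and feedback, in case those differed in calibration. If the bias follows mixing, use counterbalanced polarity blocks, each with practice and a reminder of the proportion distorted, and shuffle original and shifted faces within them. If you need interleaving, add confidence ratings and compare ROC areas.

For the existing data, report the planned hit rates alongside false alarms, but base your conclusion on d′, explaining the change. Report c too, noting that its shift may reflect the mixing rather than face processing. Keep d′ as the main measure next time too, since blocking doesn't guarantee equal bias.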